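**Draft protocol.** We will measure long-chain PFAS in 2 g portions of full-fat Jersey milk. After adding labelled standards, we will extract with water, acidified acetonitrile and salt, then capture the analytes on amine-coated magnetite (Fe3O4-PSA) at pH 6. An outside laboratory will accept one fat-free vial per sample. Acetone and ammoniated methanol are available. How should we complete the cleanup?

**Comments.** The open choice involves separating something unwanted from a surface that also carries the target. Anything that detaches at that stage disappears from the measurement, however well it was captured. Cell biologists see this when migrating cells cross a membrane and fall off, so that counting only the attached ones understates crossing.

Here the particles are the membrane, and a solvent wash for fat would be the neglected well beneath. Signals would shrink, and trace contamination could go undetected.

Do not borrow the weak anion-exchange cartridge routine of an organic wash followed by base. Plain acetone elutes long-chain PFAS from these particles, and ammoniated methanol afterwards would probably recover only a remnant. Proceed as follows.

1. Centrifuge, hold the supernatant at −20 °C for an hour, and filter out fat and protein.
2. Dilute 1 mL twentyfold with water and adjust to pH 6.
3. Vortex with 20 mg of particles for ten minutes, and separate magnetically.
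4. Sonicate the particles in 2 mL of acetone for 30 seconds, then remove them.
5. Send the acetone to the PFAS laboratory in a polypropylene vial without a PTFE liner.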